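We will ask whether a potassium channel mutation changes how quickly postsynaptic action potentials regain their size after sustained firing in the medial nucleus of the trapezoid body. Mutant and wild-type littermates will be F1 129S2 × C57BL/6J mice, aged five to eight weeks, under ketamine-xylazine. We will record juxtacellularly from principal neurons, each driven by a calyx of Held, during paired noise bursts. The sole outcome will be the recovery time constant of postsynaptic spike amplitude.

Strain and spontaneous rate matter when the outcome is sound-evoked EPSP depression, since these fast-firing hybrids show too little of it to support a recovery fit. Our outcome is recovery of the spike itself, which is measurable in hybrids and does not require the EPSP to depress. We will therefore use the planned animals and a standard genotype comparison.

1. We will code the recordings so that the analyst does not know the genotype. Principal neurons will be identified by their complex waveform, consisting of a prespike, an EPSP and a postsynaptic spike.
2. We will include all stable recordings in which the postsynaptic spike can be clearly measured.
3. Each 4 s sweep will begin with 200 ms of silence, followed by two 400 ms noise bursts at 80 dB SPL. Gaps of 40, 80, 160, 320, 640 and 1280 ms will be interleaved and repeated.
4. We will measure every postsynaptic spike's amplitude in the same way. Events without a postsynaptic spike will contribute no amplitude.
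5. Amplitudes will be divided by the same cell's pre-sound mean, because absolute extracellular amplitude depends on the contact between pipette and cell.
6. The mean over the first burst's last 50 ms will give the starting level, A0. The first spike of the second burst, averaged over repeats, will give A(t) for each gap t.
7. For each cell, we will fit A(t) = 1 − (1 − A0) × exp(−t/τ).
8. We will compare log τ in a mixed model, with genotype as a fixed effect and mouse as a random effect.

We will report the ratio of mutant to wild-type time constants across all included cells, with its 95% confidence interval and the numbers of cells and mice.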